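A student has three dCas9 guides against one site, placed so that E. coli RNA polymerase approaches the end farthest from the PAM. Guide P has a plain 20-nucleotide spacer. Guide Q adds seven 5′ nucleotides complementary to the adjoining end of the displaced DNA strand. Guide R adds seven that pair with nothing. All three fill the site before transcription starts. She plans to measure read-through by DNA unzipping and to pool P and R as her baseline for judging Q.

Such data arise by stalling polymerase, binding dCas9, washing, chasing, quenching and unzipping each tether to locate the proteins. During the chase, polymerase rezips the bubble and can strip the guide from its 5′ end.

**1. May she pool P and R?**

No. Expect R to leak more, probably because its dangling tail helps start RNA–DNA separation. Pooling would inflate the baseline and exaggerate Q's benefit. Full occupancy does not protect against eviction.

**2. Why should Q behave differently from R, which is equally long?**

Q pairs with the displaced strand and bridges the bubble. Expect it to cut read-through from roughly four in ten to roughly one in ten. Most Q traces should also lose the PAM-distal force dip.

**3. How should she test R?**

She should compare it separately with P, since evidence for the tail effect is thin. She must fix chase time and GreB, replicate across chambers, and correct for empty sites and spontaneous protein loss. Distinguishing 40% from 60% takes about 100 collisions per guide, and 40% from 50% about 390.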